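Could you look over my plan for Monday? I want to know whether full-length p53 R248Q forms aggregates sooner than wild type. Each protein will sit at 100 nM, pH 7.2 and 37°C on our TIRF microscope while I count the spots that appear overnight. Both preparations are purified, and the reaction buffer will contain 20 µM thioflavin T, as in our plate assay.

Reduce the thioflavin T to 1 µM for both proteins. Dye present while dilute p53 assembles can inhibit aggregation at just 10 µM, so your plate recipe would make you underestimate it. At 1 µM, individual aggregates are visible without significant disturbance.

First grow 100 nM reactions with 0, 0.5, 1, 5 and 10 µM dye. At the end, bring all to the same dye concentration so that staining differences cannot hide inhibition. Compare counts, areas and intensities, and keep the lowest concentration that shows spots live and matches the dye-free reaction.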